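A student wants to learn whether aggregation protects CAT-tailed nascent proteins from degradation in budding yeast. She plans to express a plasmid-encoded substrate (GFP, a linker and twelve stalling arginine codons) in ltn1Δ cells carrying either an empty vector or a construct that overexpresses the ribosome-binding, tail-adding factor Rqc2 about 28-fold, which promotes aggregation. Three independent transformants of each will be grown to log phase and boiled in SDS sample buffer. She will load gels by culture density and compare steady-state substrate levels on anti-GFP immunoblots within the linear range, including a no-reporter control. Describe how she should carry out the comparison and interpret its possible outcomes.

Steady-state abundance depends on synthesis divided by the rate of removal through degradation and growth. It reports degradation only if the other terms match between strains. That is unsafe here, because a 28-fold excess of Rqc2 acts on the very ribosomes that make this substrate and promotes aggregation stress, which can alter translation and growth. Plasmid copy number may also differ. A twofold change in production would look exactly like a twofold change in stability, and neither loading by culture density nor the no-reporter control would reveal it.

She should therefore add an expression control, such as RFP upstream of GFP and separated by a 2A peptide, and measure decay directly by pulse-chase or a cycloheximide time course. For each transformant, she should normalize to time zero and quantify the whole CAT-tailed smear, including the well, since aggregates can resist SDS. A pelleting assay should confirm increased aggregation.

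Slower decay with excess Rqc2, particularly in the insoluble fraction, would support protection. More protein with unchanged decay would indicate greater production or slower dilution by growth. Faster decay would argue against protection. Because Rqc2 also affects the tails themselves, reversing stabilization by suppressing aggregation would strengthen the causal link.

The planned blot alone cannot answer her question, whether the signal rises, falls or stays level. She can infer protection only if the aggregated substrate is lost more slowly.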